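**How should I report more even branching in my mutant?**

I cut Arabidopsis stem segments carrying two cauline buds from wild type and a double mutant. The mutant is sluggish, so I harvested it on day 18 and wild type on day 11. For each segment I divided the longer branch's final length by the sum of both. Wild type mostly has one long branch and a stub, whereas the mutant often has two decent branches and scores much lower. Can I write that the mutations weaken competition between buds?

**Best answer**

Not from harvest lengths. In some genotypes the winning branch often stops elongating, and the bud it suppressed then catches up. Your ratio, the relative growth index, can slide from nearly 1 to nearly 0.5 despite strong inhibition. The extra week allows time for this and doesn't guarantee matched stages.

Repeat with daily measurements. For each segment, plot top against bottom bud length and connect the days. A diagonal path means simultaneous growth, which would support your claim. A path hugging an axis means dominance. One that follows an axis and then swings toward the diagonal means the buds took turns, consistent with inhibition followed by release. Compare how often each occurs per genotype, and check on length-versus-time curves whether the second bud started only as the first slowed.

Calculate the index only for segments with an active bud (above roughly 2.5 mm/day, checked against your curves). Report percentage active, lag and maximum growth rate separately. Turn-taking is known from only a few lines, so your mutant could go either way.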